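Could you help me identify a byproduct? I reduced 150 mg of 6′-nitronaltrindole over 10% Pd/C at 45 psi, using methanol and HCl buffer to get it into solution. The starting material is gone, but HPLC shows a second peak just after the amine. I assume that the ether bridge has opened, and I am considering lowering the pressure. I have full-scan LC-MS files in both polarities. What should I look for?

Check for chlorination before changing the pressure. Even under hydrogen, HCl may supply chlorine to the product, probably on its phenol ring. The evidence comes from one related substrate, so let your spectra decide.

1. Use the positive-ion file, because chloride adducts can mimic chlorination in negative mode.
2. Examine the second peak. Relative to your amine at 430.21, over-reduction gives 432.23, whereas monochlorination gives 464.17 and 466.17 at about 3:1.
3. If you find that pair, separate the byproduct, and run future reductions on the free base with acetic acid replacing HCl.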